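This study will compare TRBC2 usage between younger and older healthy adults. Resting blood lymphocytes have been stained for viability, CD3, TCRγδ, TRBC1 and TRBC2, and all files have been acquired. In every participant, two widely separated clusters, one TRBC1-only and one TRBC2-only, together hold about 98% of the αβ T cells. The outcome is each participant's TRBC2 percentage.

Direct counting underestimates TRBC2 when a weak stain leaves positive cells among the double negatives, as can happen with SAM.2. Normalizing to single positives does not cure that. Because reagents behave differently across laboratories, the check belongs in one's own co-stained samples. Here, two resolved clusters account for nearly every cell, leaving no sizable missed population.

We will therefore count directly, dividing TRBC2+ events by all live, single CD3+TCRγδ− lymphocytes, and compare the age groups as usual. Neither a replacement antibody nor an estimate from TRBC1-negative cells is needed.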